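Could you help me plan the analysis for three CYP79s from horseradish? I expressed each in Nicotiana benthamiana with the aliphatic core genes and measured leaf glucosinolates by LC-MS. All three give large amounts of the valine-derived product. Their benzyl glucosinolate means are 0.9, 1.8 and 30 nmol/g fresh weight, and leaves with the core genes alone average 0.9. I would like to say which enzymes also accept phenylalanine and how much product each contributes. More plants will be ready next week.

The customary move is to take 0.9 off every mean and declare the first enzyme inactive on phenylalanine. That assumes the host keeps contributing 0.9 whatever else is expressed. Yet background can disappear in the presence of an active CYP79, so you could be deleting real product, and extra replicates would only make the biased answer more precise.

Here is how I would use next week's plants.

1. Infiltrate the candidates, a no-CYP79 control, and an active enzyme that does not use phenylalanine, such as CYP79D2. This last treatment is the essential addition. Match the downstream genes and the dose of every strain, and quantify all products in both controls.

2. Tabulate the values as measured, alongside the controls and detection limits.

3. See whether CYP79D2 lowers benzyl glucosinolate relative to the no-CYP79 leaves. If so, host and enzyme contributions do not simply add. Subtract only if the background proves stable.

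4. Express each contribution as max(0, M − B) to M, where M is the candidate mean and B is the no-CYP79 mean. Your present figures give 0–0.9, 0.9–1.8 and 29.1–30 nmol/g, so the third enzyme is barely affected. These bounds omit sampling error and assume that no candidate boosts host production.

5. Count a significant excess over B as support for phenylalanine use, and leave a tie open. If the first enzyme retains its peak while a similarly active CYP79D2 eliminates it, suspect weak real activity. Test that by giving microsomes phenylalanine alone and measuring the oxime.

6. Repeat with the aromatic core genes before ranking or rejecting substrates, since the downstream set can shift yields severalfold and even change the leading product. Keep any chain elongation genes in their own treatment.

Please do not subtract the CYP79D2 value instead. Suppression is only sparsely documented, its cause is untested, and weaker enzymes may suppress less.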